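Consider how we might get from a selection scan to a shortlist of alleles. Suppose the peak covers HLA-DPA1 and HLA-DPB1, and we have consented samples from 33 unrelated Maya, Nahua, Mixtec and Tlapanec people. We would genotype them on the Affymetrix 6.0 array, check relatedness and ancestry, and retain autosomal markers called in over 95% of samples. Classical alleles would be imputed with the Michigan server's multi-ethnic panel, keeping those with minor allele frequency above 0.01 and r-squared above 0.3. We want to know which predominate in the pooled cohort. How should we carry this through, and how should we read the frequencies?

I begin with what the array actually senses, which is SNP genotypes around the genes. The HLA names come from matching those patterns to reference haplotypes. An Indigenous allele missing from the panel would therefore be given a relative's name, possibly with high confidence, and r-squared wouldn't expose it because it measures the model's certainty.

How much misassignment would change the leading allele? With 66 chromosomes, each copy is about 1.5%, so a clear leader would need perhaps ten or more wrong calls in the same direction. That seems unlikely at these loci. DP diversity in Indigenous Mesoamericans is limited and dominated by globally widespread alleles, notably DPA1*01:03 and DPB1*04:02, which a multi-ethnic panel represents well. Missing local variants and modest array coverage should mainly blur the rare end of the list.

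What would I see if neither gene had been selected? Probably much the same predominance, since founder effects and drift can also produce it. The peak may equally reflect a linked regulatory variant. Frequency can therefore nominate alleles, but cannot identify the selected one.

I would go ahead, checking genome build and strand, submitting the SNPs across the whole MHC, and estimating each two-field allele's frequency as its summed dosage divided by 66. I'd check that frequencies total nearly one at each locus, and show counts by group and local ancestry beside the pooled values. The 0.01 threshold admits even single copies and 0.3 is permissive, so I'd report each allele's r-squared and treat rare calls as tentative. I expect DPA1*01:03 and DPB1*04:02 to predominate, often on the same haplotype, with sampling uncertainty of up to roughly 12 percentage points either way. Well-imputed common alleles make a sound shortlist for this cohort, and I'd next ask whether they lie on the haplotype driving the peak, confirming them by sequencing before functional work.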